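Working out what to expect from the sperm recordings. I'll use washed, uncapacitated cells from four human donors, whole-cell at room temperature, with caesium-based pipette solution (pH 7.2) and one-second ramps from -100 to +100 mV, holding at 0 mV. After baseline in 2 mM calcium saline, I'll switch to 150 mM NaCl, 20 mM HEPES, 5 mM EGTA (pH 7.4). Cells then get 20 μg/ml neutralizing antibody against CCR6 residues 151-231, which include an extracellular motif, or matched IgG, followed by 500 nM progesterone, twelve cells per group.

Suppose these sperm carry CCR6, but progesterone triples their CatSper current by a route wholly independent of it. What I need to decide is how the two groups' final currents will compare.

After break-in, each sperm is dialysed with caesium solution at pH 7.2, which suppresses potassium currents and steadies the pH that governs CatSper. In 2 mM calcium, the channel passes little current. Switching to the EGTA solution, with no added calcium or magnesium, relieves divalent block, allowing sodium inward and caesium outward during the ramps. CatSper inactivates little at the 0 mV holding potential, and uncapacitated human sperm respond well to progesterone at room temperature, so the cell should still be responsive when the treatments arrive.

The cell next meets roughly 130 nM antibody. If this blocked CatSper directly, the smaller current could be mistaken for a requirement for CCR6, and matched IgG would not reproduce the effect. However, that would require either cross-reaction with an exposed part of the channel or CCR6 positioned so that bound antibody obstructs a large share of channels. Merely sharing the flagellar membrane is insufficient, and nothing given suggests either condition. Any general effect of this modest protein concentration should occur in both groups. Comparing currents just before and after antibody addition would also expose appreciable block.

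During the wait, divalent-free solution can weaken the seal, and the current may run down somewhat. Added leak would reduce the apparent fold increase, but with matched exposure times neither effect should favour one group. Progesterone then acts within seconds, through a route that is, by assumption, unaffected by neutralizing CCR6.

The two groups should therefore finish with essentially the same current, each about three times its own pre-progesterone CatSper current in divalent-free solution. That is the appropriate reference for the increase, since the calcium-saline baseline also differs by divalent block. The CCR6 antibody should produce no systematic reduction relative to IgG.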